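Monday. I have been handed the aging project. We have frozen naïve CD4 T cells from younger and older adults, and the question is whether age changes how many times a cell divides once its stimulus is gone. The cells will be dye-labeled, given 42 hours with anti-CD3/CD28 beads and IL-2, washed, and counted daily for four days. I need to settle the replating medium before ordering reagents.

Each donor will secrete a different amount of IL-2, so I need to block it. But if I stop there, the deprived cells will be dying just when I need to read the plateau.

So I'll put IL-2 back, at 31.6 U/mL, together with MQ1-17H12 at 5 µg/mL and basiliximab at 1 µg/mL. That feels backward, since it is about triple the neutralizing capacity. With CD25 blocked too, though, it should keep cells alive without making them divide longer.

I'll count a baseline after washing. At each harvest I'll divide the absolute live count in generation i by 2^i, then average the generation numbers using those cohort numbers as weights. The highest mean over time is my readout.

These doses rest on one lab's experience, so I'll pilot them beside antibodies-only wells. I want higher late cohort totals, a similar fall in Myc, and matching means wherever both are countable. Extra division means I lower the dose.

I'll keep medium-only wells too, because my cocktail could hide an age difference in survival caused by IL-2 production.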